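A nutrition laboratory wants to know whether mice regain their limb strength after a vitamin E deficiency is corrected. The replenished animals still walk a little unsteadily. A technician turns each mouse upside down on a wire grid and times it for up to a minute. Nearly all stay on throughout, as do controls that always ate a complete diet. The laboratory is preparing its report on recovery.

**1. Do these times show that strength has returned?**

They do not. A grid provides many holds and never requires movement. A weak mouse can settle in place, hook its hind paws over the wires and wind its tail around a bar, earning the same score as one that climbs freely. Adding animals cannot repair this. For now, the report should say that hang time did not differ, that compensation or the time limit could hide weakness, and that recovery of strength is undetermined.

**2. What should the technician do next?**

She should repeat the test on video, keeping paws and tail in view, and compare the groups on time spent moving, hooking and tail wrapping. Different holds would justify a harder task, as does the fact that most mice already reach the limit.

For that task, she should secure a metal rod 3 mm across and about 90 cm long between two posts, roughly 60 cm above padding. It is too narrow to walk on, so a mouse has to lift its hindquarters to travel along it. She lets each animal take hold, releases it and times it for up to 60 seconds, giving three trials. She also notes whether it gets its hind paws up, moves along and reaches a post. Arrival at a post is a success, however soon it happens.

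**3. How should the results be analysed and interpreted?**

Each trial needs its own comparison, because controls may learn while impaired mice do not. Welch's test allows for unequal variances. If successes are frequent, survival analysis with successes censored at 60 seconds is more suitable. Most controls should manage after practice, and the videos should bear out any difference in time. Foot slips on a beam offer another check, whereas good rotarod scores cannot exclude impairment.

Poor rod performance may reflect coordination or trunk control as well as force. The evidence for compensation is qualitative and comes from one genetic line, so she must check her own footage for it.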